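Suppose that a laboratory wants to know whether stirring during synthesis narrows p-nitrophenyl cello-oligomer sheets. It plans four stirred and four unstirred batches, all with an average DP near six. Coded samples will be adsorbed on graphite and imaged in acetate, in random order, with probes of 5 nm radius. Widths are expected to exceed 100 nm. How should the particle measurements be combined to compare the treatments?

Tip broadening comes to mind first, but such a sharp probe adds little to particles this wide.

More consequential is the assumption that a shared mounting surface cancels out of a comparison. It need not. If a surface reorganises assemblies, or retains only some of them, populations that differ in suspension may look alike once bound. No statistical treatment can be relied on to recover the difference.

Graphite presents this material as soft, circular features about 200 nm across, with tracking faults that prevent reliable analysis. Whether it reshapes or selects them is unresolved. The laboratory might conclude that stirring does nothing, without ever having measured a sheet's edge. Nor would thickness expose the problem, because the features stand about 3.5 nm high, against about 4 nm for the rigid sheets seen on mica.

All eight batches should be imaged on untreated mica. Spread 60 µL of each, at about 4 mg/mL, on a freshly cleaved square centimetre. Air-dry for 16 hours, rinse, and rehydrate in 50 mM sodium acetate, pH 5.0. Quicker adsorption from a dilute drop is untested. If fields are crowded, reduce the loading equally for every batch. Then measure isolated sheets with reproducible outlines, calculate one mean width per batch, and compare the four stirred means with the four unstirred ones.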